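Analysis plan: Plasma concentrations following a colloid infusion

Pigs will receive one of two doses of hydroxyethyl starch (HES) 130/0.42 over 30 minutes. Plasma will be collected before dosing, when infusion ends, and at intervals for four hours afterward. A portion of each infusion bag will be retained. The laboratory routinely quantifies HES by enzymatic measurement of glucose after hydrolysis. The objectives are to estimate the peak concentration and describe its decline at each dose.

Rationale. No post-infusion sample will be presumed to resemble the infusate. The degree of substitution (DS) of circulating HES rises, and most of that rise is complete when a 30-minute infusion ends, because cleavage and elimination proceed during dosing. The routine assay recognizes only unsubstituted glucose, so infusate calibration would understate the whole curve, including its peak. We anticipate total-glucose results roughly 15–30% above enzymatic results from the first post-infusion draw through hour four.

1. Preparation. Plasma will undergo hot alkaline digestion, ethanol precipitation, acid hydrolysis, and neutralization. Infusate standards will be treated identically. Every hydrolysate will be measured enzymatically for unsubstituted glucose (U) and with o-toluidine for total glucose (T).

2. Starting material. The infusate's U/T will be compared with 1 − DS₀, where DS₀ is its starting substitution. The expected value is 0.58.

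3. Agreement control. Ice-cold predose plasma will be spiked with infusate and processed without delay. The end-of-infusion sample will serve neither as an agreement control nor as a basis for rescaling.

4. Primary outcome. HES concentration will be taken from the o-toluidine assay at all times, including the peak.

5. Secondary outcome. DS will be calculated as 1 − U/T, using glucose values before conversion to HES. The corresponding ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS).

6. Contrasts. Within each dose, we will test the DS change from infusate to first sample separately from subsequent drift. Stable values after infusion will not be interpreted as unchanged polymer. Draws during infusion will be added if the onset needs to be resolved.

Interpretation. Agreement in spikes together with disagreement after dosing will support a change in the polymer. Because DS comes from the same two assays, it cannot independently confirm their discrepancy. The anticipated range has a narrow evidence base and will not be used as a correction factor or extended beyond four hours.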